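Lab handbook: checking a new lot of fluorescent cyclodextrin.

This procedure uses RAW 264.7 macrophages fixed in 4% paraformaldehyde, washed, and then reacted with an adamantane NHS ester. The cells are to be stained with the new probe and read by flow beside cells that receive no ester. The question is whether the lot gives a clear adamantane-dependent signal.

Fluorescence in this assay comes from probe bound to adamantane, probe stuck nonspecifically, and the cells' own background. Live-cell work can add a complication: feeding RAW 264.7 cells 400 µM Ac4ManNAda for 48 h activates them, so they differ from unlabeled cells in behavior as well as binding sites. Here fixation comes before coupling. Fixed cells cannot become activated, so the ordinary comparison is valid.

1. Divide one fixed suspension between ester and solvent alone, so that both portions start with the same background.
2. Wash thoroughly, because leftover free adamantane would compete for the probe.
3. Keep an unstained aliquot of each portion to measure autofluorescence.
4. Stain equal cell numbers with the same probe concentration, time and washes, since each affects brightness.
5. Acquire single cells at identical settings and subtract each portion's unstained median, so that the values reflect probe alone.
6. Subtract the solvent-only value from the coupled value to remove nonspecific staining.

Read the remainder as adamantane-dependent binding, and accept the lot if it clearly exceeds the variation between replicates.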